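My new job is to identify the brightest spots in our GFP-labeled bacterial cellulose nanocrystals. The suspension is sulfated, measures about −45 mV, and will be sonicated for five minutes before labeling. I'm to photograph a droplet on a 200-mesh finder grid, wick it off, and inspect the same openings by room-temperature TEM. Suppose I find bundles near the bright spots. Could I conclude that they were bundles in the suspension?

I'd be using a later view to explain an earlier one, with removal of the solvent in between. That step can manufacture the thing I'm looking for. The last patches of liquid collect whatever is free to move, and surface tension squeezes it together.

So a bundle near a bright spot might have assembled after my photograph, out of crystals from elsewhere. I'd overestimate aggregation and perhaps blame the sonication. The zeta potential is no reassurance, because even crystals this well charged tend to clump as they dry. As planned, I couldn't draw the conclusion, and photographing an already dry grid would cost me much of the GFP signal.

I'll embed them in 1% gelatin first, so that they stay dispersed, glowing and in place, yet still show in TEM. That means equal masses of 0.002 mg/mL crystals and 2% gelatin, 15 minutes at 45 °C, and cooling. I'll give 5 µL two minutes on the grid, blot, photograph at once, and let it dry with no stain. If the neighbors line up, I can then say that a bundle was already there when I recorded its spot.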